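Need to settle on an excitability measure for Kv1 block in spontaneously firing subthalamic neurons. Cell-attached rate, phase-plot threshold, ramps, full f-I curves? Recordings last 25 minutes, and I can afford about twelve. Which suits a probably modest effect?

I'd use phase-plot threshold, compared within each cell before and after block. Kv1 channels activate near threshold, and averaging many spontaneous spikes gives you the precision a modest effect needs.

- Record five minutes of stable baseline, ten of wash-in and five in drug, with synaptic blockers throughout.
- Sample at 50 kHz, fix the criterion at 10 mV/ms and monitor the bridge. Match interspike voltage with steady current and check firing rates, since depolarization or faster firing can hide a small threshold drop.
- Use eight cells for drug and four as vehicle controls, because drift can mimic a small shift. Expect to detect only fairly consistent changes.
- If you use dendrotoxin, aim to finish within roughly four weeks of dissolving it, since even frozen aliquots may weaken. Before trusting a null result, test that stock on a known responder or repeat with fresh toxin.

Take firing rate, without injected current, as a free secondary measure. Cell-attached recording is better if pacemaking is your real question or rundown is severe. Ramps suit silenced cells, and I'd skip full f-I curves unless driven firing matters.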